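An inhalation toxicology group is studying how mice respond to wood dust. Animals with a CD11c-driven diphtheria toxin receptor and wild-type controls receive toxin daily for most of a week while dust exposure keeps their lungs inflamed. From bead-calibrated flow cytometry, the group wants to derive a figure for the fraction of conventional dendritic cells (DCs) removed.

Inflammation continues throughout dosing, so CD64+ inflammatory DCs may accumulate while conventional DCs die.

Write the total as T = C + I + U, for conventional, inflammatory and remaining cells. Relative to controls, ΔT = ΔC + ΔI + ΔU. With U steady and ΔI = −ΔC, even complete conventional depletion gives ΔT = 0. This holds for both MHCII+CD11c+ and CD11b+ gates.

Therefore, calculate 1 − (mean treated count / mean control count) separately for XCR1+ cDC1s and CD26-high Mgl2+ cDC2s. Evidence for cancellation comes only from fungal allergy, so measure ΔI by counting CD26-low CD64+ DCs.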